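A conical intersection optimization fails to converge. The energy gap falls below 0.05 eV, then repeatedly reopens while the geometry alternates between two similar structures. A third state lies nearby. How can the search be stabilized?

Most likely the third state is swapping order with one of your target states, so the optimizer alternates between different pairs. Compare all three energies, CI vectors and active orbitals at the two geometries.

If the state characters swap, include the third state in the average with equal weight, and follow the target pair by overlap if your code allows it. Mixing between the two intersecting states is normal. If an orbital instead leaves the active space, restart from good orbitals or enlarge the space to include the intruder.

If states and orbitals are consistent, the optimizer is overshooting. Restart from the lowest gap geometry with a fresh Hessian and cut the maximum step to about 0.02 to 0.05 bohr. Those settings are worth using in either case, along with tighter wavefunction convergence.

Should it still oscillate, switch to a penalty function method. The usual Levine, Coe and Martínez starting values are sigma = 3.5 and alpha = 0.02 hartree. Raise sigma gradually until the gap is near 0.01 eV, then finish with gradient projection. If all three states remain within about 0.1 eV, try a three-state intersection search, since the two-state minimum may lie at or near one.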